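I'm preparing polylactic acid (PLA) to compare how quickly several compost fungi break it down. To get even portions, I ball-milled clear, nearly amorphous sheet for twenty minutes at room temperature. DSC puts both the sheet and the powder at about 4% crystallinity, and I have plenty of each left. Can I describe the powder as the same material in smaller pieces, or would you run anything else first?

Only mobile amorphous chains contribute to a polymer's heat-capacity step at the glass transition. Rigid amorphous chains appear in neither that step nor the crystallinity. In PET, grinding can make mobile material rigid and less degradable, so matching crystallinity leaves your question open. Whether milled PLA behaves likewise needs testing.

1. Record triplicate first heatings of sheet and powder with heat capacity calibrated.
2. Extrapolate the baselines to the transition midpoint. Divide their separation in W/g by the heating rate in K/s to obtain ΔCp. If a relaxation peak interferes, use a modulated scan's reversing signal.
3. Divide ΔCp by that of fully amorphous, melt-quenched PLA of your grade. This gives the mobile fraction without borrowing PET's constants.
4. Subtract the mobile fraction and crystallinity from one to get the rigid fraction.
5. If the powder has shifted from mobile to rigid beyond uncertainty, mill fresh sheet, pre-frozen in liquid nitrogen and kept cold.

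To see whether breakdown follows mobile content, incubate cold-milled and uncooled powders from the same sieve cut.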